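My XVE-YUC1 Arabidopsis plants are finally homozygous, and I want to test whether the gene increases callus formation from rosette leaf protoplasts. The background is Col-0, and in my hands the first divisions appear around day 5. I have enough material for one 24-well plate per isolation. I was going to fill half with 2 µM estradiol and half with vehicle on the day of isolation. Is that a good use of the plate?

Give half your wells to Col-0. Your line may leak enough YUC1 to boost callus without estradiol, making induction look useless or harmful against vehicle.

Prepare both genotypes together, with equal densities and normal hormones. For each, include one untreated well, then vehicle and 0.1, 1 and 5 µM estradiol on day 0 and, separately, day 4. Keep DMSO at 0.1% in treated wells. Day 4 falls just before your divisions and may work better. This fills 18 wells.

Score calli per plated protoplast on day 14, across three isolations analyzed as blocks. **Your main test is the line versus Col-0 under each identical treatment, including both zero-estradiol conditions**, corrected for multiple comparisons. Pick the best dose and day from contrasts within the line.

These settings have limited support and leakage varies, so measure YUC1 by RT-qPCR and plot yield against it. If the uninduced line beats Col-0, verify that in an independent line, try mimicking it with low IAA, and check whether yucasin lowers yield. If it matches Col-0 in transcript and yield, vehicle is an adequate control.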